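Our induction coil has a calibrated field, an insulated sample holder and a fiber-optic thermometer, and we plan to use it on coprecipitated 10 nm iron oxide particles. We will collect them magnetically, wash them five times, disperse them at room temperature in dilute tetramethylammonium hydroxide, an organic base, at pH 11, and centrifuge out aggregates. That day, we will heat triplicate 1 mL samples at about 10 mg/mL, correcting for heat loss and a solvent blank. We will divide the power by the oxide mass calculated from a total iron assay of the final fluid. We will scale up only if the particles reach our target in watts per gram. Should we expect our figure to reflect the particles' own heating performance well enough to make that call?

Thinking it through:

The state of the dispersion matters first, because clustering changes how magnetic moments relax and therefore how much heat they release. Iron oxide has its isoelectric point near pH 7, so at pH 11 the surfaces are strongly negative, and dilute tetramethylammonium hydroxide screens that charge only weakly. For 10 nm cores, the magnetic attraction at contact is only about the size of the thermal energy. At 10 mg/mL and a density near 5 g/mL, they occupy just 0.2% of the volume. With aggregates removed and measurements made that day, chaining or settling should be minor.

Might the base alter the particles or produce heat itself? Iron oxides are practically insoluble at this pH and room temperature, so the iron assay should count particles with essentially no dissolved, nonheating iron. Five washes remove most leftover salt, and a dilute base conducts too poorly for appreciable eddy heating in a 1 mL sample. The solvent blank covers that contribution along with warmth from the coil.

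Then there is the mass in the denominator. Assaying the final fluid accounts for everything lost during washing and centrifugation. The oxide could lie anywhere between magnetite and maghemite, but these are about 72% and 70% iron by mass, so choosing the wrong formula changes the answer by only three to four percent.

Finally, I check whether the signal will be large enough. Each sample holds about 10 mg, so even a modest 10 W/g gives 0.1 W. Dividing by roughly 4.2 joules per degree for the water gives about 1.4 degrees per minute. A fiber-optic thermometer resolves that easily without heating in the field, and the insulation and loss correction deal with escaping heat.

None of these risks looks large enough to undermine the decision. I am quite sure your figure will fairly reflect the particles' heating in this fluid at your chosen field strength and frequency, so run the measurement as planned and use it to decide on scaling up.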